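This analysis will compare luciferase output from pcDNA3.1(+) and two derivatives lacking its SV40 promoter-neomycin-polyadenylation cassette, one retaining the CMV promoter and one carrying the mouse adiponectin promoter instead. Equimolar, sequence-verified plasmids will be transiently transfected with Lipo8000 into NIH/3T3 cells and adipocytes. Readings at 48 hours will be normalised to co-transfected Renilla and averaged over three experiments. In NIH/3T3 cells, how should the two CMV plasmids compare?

Both plasmids have the same CMV promoter, luciferase sequence and BGH polyadenylation signal, so I need to ask whether the deleted cassette does anything for expression within 48 hours. Neomycin resistance is irrelevant without selection.

The SV40 region does contain a replication origin, and losing it could cut output substantially in cells with SV40 large T antigen, such as COS or 293T. NIH/3T3 cells have none, so neither plasmid replicates. The SV40 enhancer can also assist nuclear import, but dividing fibroblasts admit plasmid during mitosis, and CMV already has a strong enhancer of its own. Removing a competing transcription unit might even help slightly. I would expect these effects to be modest and partly opposed.

I also wonder about size. The deletion removes roughly a fifth to a quarter of the plasmid, so equimolar transfections contain somewhat different DNA masses. That could shift the lipid-to-DNA ratio, but co-transfected Renilla should absorb most of any change in delivery, and topping up with promoterless DNA would remove the mass difference. It is too small to suggest a severalfold effect.

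I therefore expect the two CMV plasmids to give similar, strong Renilla-normalised luciferase signals in NIH/3T3 cells, with a ratio near one and, as a rough estimate, within twofold. The smaller plasmid may be slightly higher, but deleting the cassette should leave transient CMV-driven expression essentially intact.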